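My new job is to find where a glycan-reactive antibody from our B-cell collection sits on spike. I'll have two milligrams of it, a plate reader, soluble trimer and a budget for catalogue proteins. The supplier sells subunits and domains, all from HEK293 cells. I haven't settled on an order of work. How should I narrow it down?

These fragments nest inside one another, which tempts me to search from large to small. But that works only if every piece displays all the sites that it contains. Trimming may change exposure or sugar processing, though both explanations remain guesses. If I let S1 decide whether to buy its domains, one empty well could cost me the answer.

An antibody can be negative on S1 and strong on its N-terminal domain despite the common host. So my first plate gets trimer, S1, S2, N-terminal domain and receptor-binding domain together.

A positive domain only tells me where to start. I'll order a knockout of each of its N-linked sites, complex ones too, and titrate them against wild type. Those that lose signal I'll rebuild in the soluble trimer, individually and combined, before I call the site mapped.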